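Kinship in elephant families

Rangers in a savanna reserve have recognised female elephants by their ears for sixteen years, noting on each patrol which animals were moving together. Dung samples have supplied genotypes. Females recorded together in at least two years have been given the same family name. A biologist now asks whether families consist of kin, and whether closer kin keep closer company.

A naming rule of this kind can add a relationship but can never remove one. Two families that joined late in the record appear to have always been one, as do matrilines that meet only intermittently. Searching for a lone connecting female will not reveal this, because whole parties meet and create many links at once. Each family's history must therefore be examined before its membership is accepted.

Set the genotypes aside. For every year with repeated sightings, compute the half-weight index, 2x/(a+b), for each pair in a provisional family. Here x is their days in the same party, and a and b are the days each was identified. Partition each annual network by eigenvector-based modularity. A value above about 0.3 suggests real subdivision, although individuals with absolute eigenvector values under 0.1 remain doubtful.

Next comes the most consequential step: list the days the subsets spent together and apart, year by year. Where they progress from independence to sustained, nearly continuous company, retain the original families and note when they merged. Where contact rises and falls, retain one family with named modules.

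Now test relatedness against family membership by matrix permutation. Within families whose adult females are all genotyped, also test it against association, measured as periods in the same party divided by periods when both were identified. Zero denominators are missing values. Exclude pairs of a mother and her dependent calf, but keep the calf's other pairs. Use both two-hour and daily periods, and expect little power in small families.

Compare modules with genetic mother-offspring clusters, since separate matrilines can drive a correlation. Repeat any between-family test without merging pairs, which can dominate it.

This guidance rests on limited evidence from sperm whales, and no validated threshold separates merger from fluctuation. Check its effect by analysing subsets both pooled and split. An undivided network from a thinly patrolled year does not establish unity.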